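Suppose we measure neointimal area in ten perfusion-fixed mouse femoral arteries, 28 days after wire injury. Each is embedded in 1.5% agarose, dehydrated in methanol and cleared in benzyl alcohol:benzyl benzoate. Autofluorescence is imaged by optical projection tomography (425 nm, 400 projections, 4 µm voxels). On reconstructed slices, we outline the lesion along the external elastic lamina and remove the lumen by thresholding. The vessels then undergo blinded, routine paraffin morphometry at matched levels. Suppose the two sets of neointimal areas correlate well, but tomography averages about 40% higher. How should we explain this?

Shrinkage during paraffin processing is the tempting explanation, but your vessels have already been dehydrated and cleared before tomography, so much of it precedes both measurements. Explaining the whole gap would require about another 29% loss of area, or 15% in each dimension. Some further shrinkage in hot wax is plausible, but probably not that much.

The outlines matter more. Everything inside the external elastic lamina, minus the lumen, is neointima plus media. Routine morphometry measures neointima inside the internal elastic lamina, leaving the media out. As a rough illustration, a 10 µm media around a 300 µm vessel contributes 9,000 µm², which would add nearly 40% to a 25,000 µm² lesion. Adding a fairly consistent ring would also preserve the correlation.

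Thresholding could assign some lumen to the wall, but a one-voxel error around a 200 µm lumen adds only about 2,500 µm², in either direction.

The likeliest main explanation is therefore that tomography includes the media, with shrinkage contributing less. Remeasure your existing sections as external elastic lamina area minus lumen, which should close much of the gap. Report the tomographic values as intima plus media unless you can trace the internal lamina.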